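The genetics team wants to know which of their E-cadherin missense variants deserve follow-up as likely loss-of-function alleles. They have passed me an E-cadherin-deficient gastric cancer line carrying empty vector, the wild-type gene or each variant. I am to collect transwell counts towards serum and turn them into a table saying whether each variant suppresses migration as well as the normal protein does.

Every call depends on wild type separating from empty vector. Straight out of trypsin, neither has junctions, so both may cross freely and a defective variant could pass as normal. I'll therefore plate a touching layer, around 120,000 cells/cm², and starve it on the membrane for 12 hours, with no serum, insulin or IGF1 in either chamber. Only then will the inserts go over serum. Since gastric cells may respond differently to starvation, I'll classify nothing until staining shows E-cadherin at wild-type cell borders at transfer.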